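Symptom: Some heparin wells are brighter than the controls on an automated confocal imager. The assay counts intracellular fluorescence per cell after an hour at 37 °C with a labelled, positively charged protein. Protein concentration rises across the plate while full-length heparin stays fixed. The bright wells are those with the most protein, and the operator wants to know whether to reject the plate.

When protein outnumbers the binding sites on long heparin chains, uptake can rise severalfold, probably because cells endocytose large complexes. Keep the plate. Divide heparin in µg/mL by its mass in kDa to get µM chains, then compare proteins per chain with capacity, roughly the magnitude of chain charge divided by protein charge. Low doses sometimes inhibit instead, so titrate heparin at fixed protein, from too few sites to at least a threefold excess. Suspect aggregate uptake if brightening coincides with particles by light scattering, reverses at 4 °C and vanishes with short fragments.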